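Thirty minutes at 35°C switches on an engineered gene that sends fly salivary gland nuclei into DNA replication nearly together. At the customary 37°C, they start later and straggle, probably because they recover unevenly from a heat-induced halt in transcription.

Chemists meet a similar reversal when they convert ketones in river organic matter to amines for detection. A middling reagent dose gives the most product, and a large excess gives little, for unknown reasons. The mechanisms need not be related, but both responses rise and then fall.

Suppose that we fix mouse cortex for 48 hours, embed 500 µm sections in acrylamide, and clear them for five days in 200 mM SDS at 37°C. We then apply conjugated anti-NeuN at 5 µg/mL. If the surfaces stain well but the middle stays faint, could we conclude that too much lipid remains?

That conclusion assumes that more treatment always helps, whereas a single forceful setting may lie beyond the peak.

| Case | Setting | Wanted result |
|---|---|---|
| Fly | Pulse temperature | Synchronous entry |
| Ketones | Reagent dose | Amine product |
| Cortex | Days in SDS | Deep labeling |

A faint middle could therefore mean excessive clearing, and extending it might make matters worse.

In this preparation, one to two days can give the best labeling, with depth already reduced at three, probably by damage to epitopes. The surface may still look normal. Results vary among labs, so test one, two and three days alongside your five, using three animals. Stain for 18–24 hours and image with fixed settings. Select the time by the depth at which background-corrected NeuN signal halves, checking brightness too, since epitope loss can mimic better penetration.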